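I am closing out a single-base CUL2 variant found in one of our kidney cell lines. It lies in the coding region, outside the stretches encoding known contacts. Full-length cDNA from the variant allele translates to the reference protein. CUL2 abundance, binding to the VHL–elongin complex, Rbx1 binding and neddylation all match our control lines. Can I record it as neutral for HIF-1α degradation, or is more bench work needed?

Yes, record it as neutral. Normal assembly can mislead when a cullin carries an amino acid substitution, because even a mild one may weaken the adaptor's binding to substrate. That situation calls for a substrate pull-down and a test of the cells' response to ligase depletion.

Your allele, however, encodes the reference protein, so there is no altered scaffold to disturb recruitment. A synonymous change could affect splicing or expression, but your full-length cDNA and normal protein level address those possibilities. Annotate it as synonymous, file the blots and carry on using the line.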